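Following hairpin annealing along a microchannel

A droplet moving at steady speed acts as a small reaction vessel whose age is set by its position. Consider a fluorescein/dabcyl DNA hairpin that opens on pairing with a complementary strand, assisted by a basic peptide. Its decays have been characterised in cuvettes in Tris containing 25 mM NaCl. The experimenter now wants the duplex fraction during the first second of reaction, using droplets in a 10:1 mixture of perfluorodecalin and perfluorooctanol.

Most workers would fill the syringes with the established buffer. In this carrier, however, low salt can distort the hairpin's decay even though salt has no influence on it in a cuvette. Raising the salt restores agreement. One might expect salt to worsen matters by screening repulsion from the interface, but that argument predicts the wrong trend. The mechanism remains unknown.

1. Prepare 1 µM hairpin in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2. Supply this buffer through all aqueous inlets. This is the decisive step, and aqueous detergent should not be needed.

2. Record hairpin and duplex in both formats, with and without peptide. Dilute peptide and DNA separately beforehand to avoid aggregation.

3. Compare the fitted components. Reasonable agreement means about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime, with reduced chi-squared below 1.1 for a shared fit.

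4. Treat 150 mM as provisional, since it derives from one hairpin, dye pair and oil formulation. Where decays differ, titrate salt upward in both formats. If this fails, or low salt is essential, try a better-passivating surfactant and revalidate. Confirm peptide binding in the final buffer.

5. Observe equilibrated samples at several positions. Their decays must be constant, or interface effects may be read as kinetics.

6. Divide distance by measured droplet speed to obtain reaction time. Find the duplex fraction α from F = (1−α)F_start + αF_product, convolved with the instrument response. Fix the validated references, each with amplitudes totalling one. The model assumes that hairpin conformers interconvert much faster than they react.

7. If systematic residuals arise transiently, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is common to all curves. Consult longer stopped-flow traces as well, because a bright intermediate may resemble duplex.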